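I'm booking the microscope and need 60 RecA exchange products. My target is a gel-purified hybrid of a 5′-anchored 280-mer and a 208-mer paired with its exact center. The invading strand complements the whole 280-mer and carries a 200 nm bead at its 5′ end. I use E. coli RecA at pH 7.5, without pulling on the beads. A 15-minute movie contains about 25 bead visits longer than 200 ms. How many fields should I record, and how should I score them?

Plan on about 25 fields with the DNA you already have. This assay stalls at pH 7.5 when a short anchored target is paired all the way to its ends. Yours has (280 − 208) / 2 = 36 unpaired nucleotides on each side, both stretches complementary to the invader. You therefore need neither a redesign nor a lower pH.

1. Assemble filaments on the bead-bound strand using 2 µM RecA, 2 mM ATP and ATP regeneration in your present buffer.

2. Measure the Brownian motion of a 280 bp full-duplex standard with the same beads and attachments. This shows how a finished product should move.

3. Film each field for 15 minutes, log every visit exceeding 200 ms, and wash. Use a fresh reaction for each recording that ends in a wash.

4. Calculate efficiency as the tethers remaining divided by the visits logged. Something around 10–20% is reasonable. This describes success per encounter and does not tell you what share of surface targets reacted.

5. Accept as products only the tethers that match your standard, usually about two thirds.

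6. Size the run using starting values of 0.15 for efficiency and 0.65 for product fraction. You need 60 / (25 × 0.15 × 0.65) fields, which rounds up to 25. That is a little over six hours of recording, plus handling and controls. The starting values are not widely established, so recalculate after your first few fields.

7. Include chambers without RecA, with unrelated DNA, and with ADP replacing ATP. Only a few percent of visits at most should leave stable tethers.

8. Verify displacement in another chamber by moving the bead label to the 208-mer. Follow bead loss for up to two hours and check that it clearly outpaces loss in matched controls.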